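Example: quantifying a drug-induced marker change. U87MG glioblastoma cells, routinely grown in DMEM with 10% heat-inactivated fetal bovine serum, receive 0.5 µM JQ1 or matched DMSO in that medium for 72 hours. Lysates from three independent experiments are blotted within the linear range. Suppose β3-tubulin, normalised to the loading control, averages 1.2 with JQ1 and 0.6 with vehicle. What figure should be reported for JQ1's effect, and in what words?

The ratio is 1.2/0.6, or 2.0, and the question is whether anything besides JQ1 could account for it. Serum can bind some drug and influence differentiation markers, but both arms receive the same serum in the cells' usual medium. There is no serum withdrawal or addition to trigger a separate response. Serum might modify the size of JQ1's effect, but the difference from vehicle would still be due to JQ1 under these conditions.

JQ1 also alters transcription and growth broadly, so the loading control could shift. It would have to halve relative to total protein to explain the whole result, which is unlikely for an abundant housekeeping protein and would be conspicuous on equally loaded blots.

Report a twofold increase, for example: "Treatment with 0.5 µM JQ1 for 72 hours in medium containing 10% serum increased normalised β3-tubulin protein in U87MG cells 2.0-fold relative to DMSO (mean 1.2 versus 0.6; three independent experiments)." That is a 100% increase, or 200% of control. Add the spread from the individual experiments. You can describe it as increased expression of a neuronal-associated marker, although this marker alone does not establish neuronal differentiation.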